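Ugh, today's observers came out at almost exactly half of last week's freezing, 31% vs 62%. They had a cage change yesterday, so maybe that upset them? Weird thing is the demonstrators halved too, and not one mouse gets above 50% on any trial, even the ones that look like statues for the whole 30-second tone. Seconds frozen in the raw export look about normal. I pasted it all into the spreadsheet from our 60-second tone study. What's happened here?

Your spreadsheet is almost certainly still dividing by 60 seconds. A mouse that freezes for the whole 30-second tone then scores 30/60, or 50%, which explains the ceiling, the halving in both groups and the normal raw seconds. Your 31% is really 62%, the same as last week, so there's no reason to blame the cage change.

1. Click a percent-freezing cell and look for 60, or a reference to a cell holding the tone duration. Change it to 30, so the formula is 100 times seconds frozen divided by 30, and fill it through every animal and trial.

2. Check one of the statues by hand. For example, 29 seconds frozen should now read about 97% instead of 48%. Today's observers should average about 18.6 seconds per tone.

3. Check the other periods separately. Baseline and intertrial intervals may have inherited the old study's durations too, but they won't necessarily be off by a factor of two, so recalculate from raw seconds instead of doubling everything. Make sure the averages cover the right number of trials and mice.

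4. Confirm that last week's sheet used the right duration, along with any other data that went through this template, and refresh the graphs and statistics.

There's no need to rerun any mice. For next time, put the duration in its own labeled column, ideally taken from the export's start and end times, and have the formula read from that.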